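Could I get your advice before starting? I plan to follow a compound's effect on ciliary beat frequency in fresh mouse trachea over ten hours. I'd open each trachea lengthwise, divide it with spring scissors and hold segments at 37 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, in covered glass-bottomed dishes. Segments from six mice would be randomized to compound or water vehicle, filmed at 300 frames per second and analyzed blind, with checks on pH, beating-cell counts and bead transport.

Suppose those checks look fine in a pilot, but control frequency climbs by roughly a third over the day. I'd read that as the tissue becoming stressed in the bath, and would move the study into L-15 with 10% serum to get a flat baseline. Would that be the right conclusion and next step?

We should first ask what a rising beat frequency can tell us. Injured ciliated epithelium usually slows, loses beating cells or transports beads poorly. Irritation can speed cilia through ATP release and calcium signaling, so stress is possible, but faster beating with preserved counts and transport is weak evidence for it.

The bath does invite suspicion, since it has no buffer, calcium or magnesium. Stable pH largely answers the first concern. Missing divalent ions could loosen junctions and alter signaling over ten hours, but we would more readily expect slowing or cell shedding, and neither appears. A fuller medium may be sensible without being a cure for this drift.

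Now consider the starting point. The tissue has just been removed, cooled, cut and submerged. Recovery from handling, or gradual clearance of mucus, could make the early readings low and the later ones closer to normal. That could happen in any medium. Warming also speeds cilia, although a dish should equilibrate well within an hour, so it would explain an all-day climb only if the stage kept drifting. The covers make substantial evaporation less likely.

What would the switch buy us? L-15 supplies nutrients and divalent ions, but it cannot undo dissection. Serum may itself stimulate beating and may bind the compound, reducing its free concentration. We could therefore end up with the same climb and a less certain dose. Meanwhile, randomized vehicle segments already let us estimate a compound effect against a moving baseline.

The main risk is that we blame the bath for a rise that follows the tissue into any medium. I am fairly confident the pilot does not establish stress, though unsure of the true cause. Before moving the study, we should compare saline with L-15 plus serum in segments from the same mice over ten hours, switching only if it helps. We should then judge the compound against time-matched vehicle segments, without requiring a flat baseline.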